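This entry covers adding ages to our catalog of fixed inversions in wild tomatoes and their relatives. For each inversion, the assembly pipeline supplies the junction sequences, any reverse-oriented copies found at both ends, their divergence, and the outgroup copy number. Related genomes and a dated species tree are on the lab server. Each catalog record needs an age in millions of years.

1. Record the interval between the carriers' common ancestor and their divergence from the nearest noncarriers. This takes priority because inversions can separate old tandem duplicates, imitating copies newly made by staggered breaks. Neither one outgroup copy nor parsimony rules that out.
2. Align both ends and the uninverted region, retaining noncoding DNA. Shared spacer and truncated genes suggest simultaneous origin, whereas complete genes suggest prior duplication.
3. Build a gene tree with neighboring paralogs and outgroup genes, and inspect close noncarriers, because adjacent copies there strongly imply that duplication came first.
4. Calculate duplication age as T = K/(2r), using corrected divergence K and a per-lineage neutral rate r suitable for Solanum. Use synonymous sites for intact genes and noncoding sites for segments. Skip transposons, whose histories are separate.
5. Enter T as the inversion age only when both structure and interval agree with it. Otherwise keep the interval, since T may be far too old. Lacking both kinds of evidence, enter “at most approximately T.”
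6. Flag suspected gene conversion, which can invalidate that maximum, and ancestral polymorphism, which can make the interval too young.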